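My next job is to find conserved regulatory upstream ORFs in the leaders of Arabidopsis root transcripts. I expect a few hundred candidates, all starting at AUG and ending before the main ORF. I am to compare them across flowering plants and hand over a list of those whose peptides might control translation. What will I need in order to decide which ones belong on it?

Above all, I need to measure what fraction of homologous transcripts have each candidate fused to the main ORF. Some candidates will be misannotated pieces of the main protein, and it is tempting to reject anything fused in distant species. But one true regulatory family, the S-adenosylmethionine decarboxylase uORF, would fail that test. Roughly a quarter of its transcript records are fused.

To get the counts, I will run tBLASTx against green-plant RefSeq transcripts, accepting uORF hits up to an E-value of 2000. A transcript stays only if its largest ORF matches my main ORF in frame with E below 0.1. Hits within that ORF count as fused whatever their frame, and the rest count as separate. My score is fused / (fused + separate), from no fewer than ten transcripts, and anything reaching 0.3 gets set aside. I can call that a workable filter that keeps known regulators, but I cannot claim it beats the alternatives.

Next I need peptide conservation across three or more orders. Taking one sequence from each flowering-plant order, I will require a median pairwise Ka/Ks under 0.5 that is also significantly lower than a simulated null (q < 0.05).

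I still have to read the protein entries and splice variants, since a suspected fragment can land near a quarter as well. Fusions in a few species are acceptable, but widespread ones earn a flag.

For those, and for scores just under the line, I would try a reporter first. I would frameshift the conserved stretch, return to frame before the stop, and compare that leader with the native one. The readout is activity relative to a co-transfected control, divided by normalized reporter mRNA. An increase in the mutant indicates sequence-dependent repression, and no increase leaves regulation in other conditions possible.

I will hand over the conserved candidates under 0.3, with the widely fused and borderline ones marked unresolved.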